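# A slow endolysin can look inactive in a short lysis assay

A slowed endolysin, a phage enzyme that cuts bacterial cell walls, can barely change the turbidity of a cell suspension at first and then clear it rapidly. With the endolysins Pal and Skl acting on Streptococcus pneumoniae, conditions that slow lysis make the curve sigmoidal: a lag comes before the main drop. Without reductant, Pal mutants with non-catalytic cysteines changed to serine cause little lysis for an hour or more, and then turbidity falls rapidly. By three hours, at least one such mutant kills about as well as wild type.

The wild type gives no warning, because it shows no detectable lag at the same dose. If you set the run length by the wild type, or compare early slopes, you can score an active variant as inactive. A late endpoint alone has the opposite fault, since it hides the delay.

The lag may reflect the enzyme slowly penetrating the wall until enough cuts accumulate to burst the cells. Alternatively, late lysis may partly reflect the cells weakening in buffer or digesting their own walls. Either way, you need an enzyme-free control throughout, because untreated cells also lose turbidity.

To check your cutoff, follow one apparently inactive variant beside enzyme-free cells for three hours at your usual dose and in your usual buffer. A late drop well below the control means your short runs miss activity.

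A workable way to compare variants is as follows:

- Use equal enzyme concentrations and the same buffer, since both affect the lag. For Pal on the laboratory strain R6, 5 μg/ml in phosphate buffer at pH 6.8 and 37°C works.
- Record past the lag and through the drop. Three hours works for the slow Pal mutants.
- Correct for control decay, but inspect the raw curves too, because the correction can distort final values.
- Fit completed curves to a Boltzmann sigmoid, and report lag and maximal rate separately.
- Count viable cells against time-matched controls if you need to measure killing.

Short runs are fine when every variant lyses promptly. Under the conditions above, an hour suffices for comparable Skl cysteine mutants, and for the Pal mutants with 10 mM dithiothreitol in the reaction. Hour-long lags and catch-up killing aren't established for other endolysins, mutation types or bacteria, and three hours isn't established as a general minimum or limit.

By default, keep recording any variant that is still flat at your usual cutoff. If it stays flat, report no lysis within that time and at that dose, rather than calling it inactive.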